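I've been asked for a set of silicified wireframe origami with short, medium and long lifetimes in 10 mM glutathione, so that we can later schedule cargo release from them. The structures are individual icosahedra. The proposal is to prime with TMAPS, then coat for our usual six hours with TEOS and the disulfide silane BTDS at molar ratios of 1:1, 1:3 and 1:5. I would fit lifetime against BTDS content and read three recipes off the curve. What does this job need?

Before fitting lifetimes, I need coatings that open at all. On origami crystals, even the 1:5 blend does not dissolve in glutathione, although BTDS supplies about 90% of the silicon fed in. That is my richest mixture, so the whole series might stay shut.

I'll anchor the work with a TEOS-free coating. To 50 µL of 50 nM origami, I'll add TMAPS at sixfold excess over nucleobases, then undiluted BTDS at 125-fold, and rotate for four days. Six hours of BTDS would leave individual origami unprotected, and the one-day recipe is for crystals.

Blends behave differently from lab to lab, so my icosahedra need their own check. Each blend and BTDS alone, matched for dose and time, will get three hours with or without fresh 10 mM glutathione. After washing and three hours in magnesium-free Tris-acetate-EDTA, I'll run them on a gel beside bare origami.

I'll make the BTDS-only batch first, and admit a blend to the lifetime series only if its structures fall apart with glutathione treatment and survive without it.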